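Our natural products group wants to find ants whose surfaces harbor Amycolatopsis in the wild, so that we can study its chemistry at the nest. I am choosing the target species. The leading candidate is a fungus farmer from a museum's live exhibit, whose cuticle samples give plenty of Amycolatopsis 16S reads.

The exhibit shows only that this ant can host the bacterium. Captive fungus farmers can acquire surface Actinobacteria, probably because their glands feed newcomers too, and stable strains in another genus offer no guarantee. For now, its natural status is unknown.

Before committing our season, I will obtain young workers and foragers preserved at several wild nests and sequence their chest plates and guts separately. Grinding whole ants would leave the location unresolved. Consistently positive plates justify the trip. If adequately sampled plates are negative, I will record probable acquisition in captivity and choose another target.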